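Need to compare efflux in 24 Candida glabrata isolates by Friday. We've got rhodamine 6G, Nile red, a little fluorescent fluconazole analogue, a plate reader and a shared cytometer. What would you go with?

I'd use rhodamine 6G on the plate reader and measure glucose-triggered release into the supernatant. It reports the Cdr1-type pumps behind most C. glabrata azole resistance, and you won't be queuing for the cytometer.

1. Grow cells to log phase in YPD, wash twice in PBS and match them at about OD600 5.
2. Starve for an hour at 30 °C in PBS with 5 mM 2-deoxyglucose, then add 10 µM rhodamine 6G for another hour.
3. Wash twice in cold PBS, resuspend in warm PBS and split into a deep-well plate, with and without 2% glucose.
4. At 0, 10, 20 and 30 minutes, spin down aliquots and read 100 µL of supernatant in black plates, at about 520 nm excitation and 560 nm emission.
5. Subtract the no-glucose signal, normalise to OD and compare early slopes.

Pilot a susceptible and a resistant strain first, include both on every plate, and aim for three independent cultures per isolate. Check growth on glycerol too, since petites often overexpress pumps and can load dye differently.

If loading is uneven or you suspect mixed populations, use the cytometer to measure the fraction of dye retained. Nile red is better if you also want to catch major facilitator pumps, though lipid content affects it. Save the fluconazole analogue for confirming a few interesting isolates. Try it first on your two controls in YPD and in PBS with and without glucose, since tagged azoles may need growing cells to label visibly, and a dark cell in buffer could be mistaken for efflux.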